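Dear student,

A rehydration score is meant to tell us how much of a drink the body keeps. Physiologists subtract urine from intake and call the remainder retained. But concentrated milk drinks can be poorly absorbed, and water passed in stool stays in that remainder, flattering the drink. Any catch-all figure can hide things that its name leaves out.

Now to your project.

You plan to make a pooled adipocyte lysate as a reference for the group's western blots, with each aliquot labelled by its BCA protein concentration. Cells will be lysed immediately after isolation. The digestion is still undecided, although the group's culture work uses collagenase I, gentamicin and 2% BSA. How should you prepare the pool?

Your label is another catch-all, and anything the assay detects will enlarge it. Albumin would pass for cellular protein as stool water passes for retained water. If it made up half, everyone loading 10 µg would get only 5 µg from cells, and their own samples could look misleadingly rich in target.

The physiologist must measure the unwanted share, but you can keep yours out. BSA lingers through repeated washes and can even produce a false band near GLUT4, so exclude it from the digestion onward. Use 0.05% collagenase I in buffered salts with 5 mM glucose for 45–60 minutes at 37°C, then filter, wash three times and lyse. Evidence that yield holds up is slight, so compare both digestions on one divided biopsy before pooling.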